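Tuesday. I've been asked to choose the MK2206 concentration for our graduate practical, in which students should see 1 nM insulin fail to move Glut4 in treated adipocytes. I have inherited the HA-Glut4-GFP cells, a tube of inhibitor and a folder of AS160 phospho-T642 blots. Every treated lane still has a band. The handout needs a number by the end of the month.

What do I actually need gone? The Glut4 response. That can vanish with substantial T642 phosphorylation left, so dosing to erase these bands would overshoot. I'll titrate against surface HA/GFP, with and without insulin, and take the lowest dose leaving at most 10% of the insulin-induced rise seen with vehicle. Probably 1 µM will do. Then I'll confirm that drug-resistant Akt2-W80A restores translocation at that same dose, which pins the block on Akt. Labs don't all agree about this mismatch, so I'll check it with a parallel blot.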